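A worm biologist would naturally assume that the same heat shock gives the same response. Yet nematodes raised at 24°C rarely make the large stress granules, clumps of RNA and protein, that appear in the gonad core of those raised at 20°C. Acclimation is one possible reason. Their heat-shock reporter still responds normally, so passing one check doesn't show that an organism is free of its past. Let's take that thought into cell culture.

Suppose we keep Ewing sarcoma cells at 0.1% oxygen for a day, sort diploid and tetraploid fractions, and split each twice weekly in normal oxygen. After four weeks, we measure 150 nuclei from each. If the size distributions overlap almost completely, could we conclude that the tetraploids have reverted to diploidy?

Notice that our yardstick has passed just one check, a month earlier. Prior conditions can leave changes that such a check never sees. The low oxygen is our warm rearing, and the sort is our reassuring reporter. Which way things go has to be learned from the cells themselves. In one Ewing line, the exposed diploids' nuclei enlarge over six to ten passages, plausibly through delayed cytokinesis failure. We might announce that the large nuclei shrank when the small ones grew.

So overlap alone can't establish reversion. Cells sorted as diploid remain exposed cells, and we need never-hypoxic diploids, which don't drift this way, at the same passage. Measure every fraction just after sorting, every few passages and at four weeks, expressing areas relative to that reference's median. See which fraction moved, and count chromosomes at the final passage before saying anything about ploidy.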